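## A tight mask can hide spurious correlation after 3DFlex

In some cryoSPARC 3D Flexible Refinement (3DFlex) reconstructions, the unmasked half-map Fourier shell correlation (FSC) shows spurious high-resolution correlation while the tightly masked curve looks clean. If you read only the masked curve, you miss the warning and risk refining an atomic model against unreliable detail. Watch for this whenever you plan to build into a 3DFlex map of a complex with moving parts.

It happens with the eIF3 core of the closed human 48S translation initiation complex, at resolutions finer than about 4 Å. Yet the same map resolves the highly mobile subunits much better than conventional focused refinement does, even though the core as a whole improves only slightly. Discarding the map would lose that gain.

## Where the correlation comes from

A likely explanation is that 3DFlex overfits background noise, which the tight mask then excludes. Another possibility is an edge or interpolation artifact outside that mask.

## Read the unmasked FSC

Plot the unmasked and tightly masked half-map FSCs out to Nyquist for both 3DFlex and a conventional focused refinement of the same particles. Look for high-resolution correlation, such as a plateau or rise, found only in the unmasked 3DFlex curve, and note where it begins. Compare the density in the two maps, especially in mobile regions.

## Give each map its own job

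When that pattern appears, the following approach is workable, though not known to give a better model than refining everything against the 3DFlex map.

1. Low-pass filter the 3DFlex map to slightly coarser than the mobile regions' local resolution, well clear of the spurious correlation. For subunits resolved at about 6 Å and correlation beginning near 4 Å, a 7 Å filter works.
2. Build only the mobile regions into this filtered map, starting from known or predicted structures.
3. Build the rest into the conventional focused map, and refine the full model against that map.

## Which refinements need this

Not every 3DFlex refinement calls for the workaround. In the open state of the same complex, 3DFlex improves the density overall and supports refinement of the entire core. Whether the warning sign and workaround carry over to other specimens, software versions or learned deformation methods is uncertain, so run the check there too, separately for each reconstruction.

If the unmasked curves are clean, use the map with the better density. If only the 3DFlex map shows the spurious correlation, filter it for building the mobile regions and refine the full model against the conventional map.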